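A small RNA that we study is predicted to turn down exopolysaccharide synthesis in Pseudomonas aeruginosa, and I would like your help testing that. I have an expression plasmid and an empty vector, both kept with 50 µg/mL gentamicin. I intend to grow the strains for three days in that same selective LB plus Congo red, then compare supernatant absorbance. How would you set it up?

Take gentamicin out of the assay broth. It precipitates Congo red in LB, a finding from working experience rather than a controlled study. The precipitate spins down alongside the cells and gets scored as polysaccharide, confounding the decrease you want to measure.

Continue using 50 µg/mL for routine propagation. At harvest, plate with and without the drug so that plasmid loss is not mistaken for an inactive RNA. Prepare one batch of gentamicin-free LB, and use it for the expression strain, the empty vector and every blank.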